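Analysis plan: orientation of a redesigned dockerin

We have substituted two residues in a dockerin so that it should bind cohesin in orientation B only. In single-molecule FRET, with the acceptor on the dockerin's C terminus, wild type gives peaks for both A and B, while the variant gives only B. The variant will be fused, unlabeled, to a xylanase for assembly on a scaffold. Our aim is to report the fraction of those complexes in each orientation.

The primary endpoint is the fraction in A for the unlabeled variant. FRET tested substitutions and dye together. Even a terminal dye can selectively destabilize A, leaving both wild-type peaks visible while making weak substitutions look decisive.

1. Measure labeled and unlabeled variant by single-molecule pulling, alongside both forms of wild type. The variant pair is essential because dye and mutation effects need not add.
2. Use site-specific tethers, and retain only traces showing marker-domain unfolding on each partner.
3. Classify whole traces. Confirm that the orientations differ mechanically, that fractions hold across pulling speeds, and that opposing mutations shift them oppositely.
4. Convert each fraction f to odds, f/(1−f). Report labeled over unlabeled odds as dye bias, and unlabeled variant over unlabeled wild-type odds as the substitutions' effect.
5. Compare wild type between methods, flagging any depletion of A in FRET.
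6. Vary contact time, since brief contacts may reflect association rates and scaffolds will incubate longer.

Pending these measurements, A is reported as unresolved, between near zero and nearly its wild-type share.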